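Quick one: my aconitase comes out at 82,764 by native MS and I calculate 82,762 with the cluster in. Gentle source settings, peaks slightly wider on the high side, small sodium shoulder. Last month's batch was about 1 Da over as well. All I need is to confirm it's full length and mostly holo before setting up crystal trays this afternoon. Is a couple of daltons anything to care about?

No, go ahead and set up your trays. Two daltons in 82.8 kDa is about 24 ppm, which is good agreement for native MS. Gentle settings leave a little water and salt attached, which broadens the high side and nudges the centroid up, just as you see. How you count protons on the cluster and its cysteines can also move the calculated mass by a few daltons.

The things you care about would be much larger. Losing even one residue costs at least 57 Da, apo protein would sit about 350 Da lower, near 82,412, and the [3Fe-4S] form would be about 56 Da lower, near 82,708. Glance at those two positions in the spectrum you already have. If they are small beside the main peak, you have full length, mostly holo protein.

Aconitase loses its fourth iron readily in air, so keep the stock cold and sealed, and set up anaerobically with degassed solutions if you need the [4Fe-4S] form in the crystal.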